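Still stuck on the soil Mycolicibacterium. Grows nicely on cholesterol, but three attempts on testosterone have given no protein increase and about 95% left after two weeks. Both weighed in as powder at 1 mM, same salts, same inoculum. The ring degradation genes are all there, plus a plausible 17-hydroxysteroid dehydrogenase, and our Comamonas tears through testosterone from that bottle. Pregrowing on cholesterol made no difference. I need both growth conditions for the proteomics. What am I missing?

My best bet is that your strain needs a carrier for testosterone. That need depends on both strain and steroid, so testosterone's higher solubility, growth on cholesterol powder and your Comamonas result don't rule it out.

First try 1 mM testosterone with no carrier, with 0.5 to 1.5% methyl-β-cyclodextrin and with 0.05 to 0.5% tyloxapol, since one carrier can work where the other fails. Use levels the strain tolerates on a known substrate, match each with steroid-free and sterile controls, and follow protein and steroid. If one works, use it in every proteomics condition, after checking growth on cholesterol with it.

If neither helps, suspect induction or the dehydrogenase. Cholesterol metabolites relieve repression by KstR, but testosterone may not, and induction from a preculture soon fades. Sequence also predicts dehydrogenase substrates poorly. Run androstenedione (AD), androstadienedione (ADD), cholesterol plus testosterone, and each of the last two alone, all at 1 mM for a week. Add testosterone at 0.2 mM and sterile controls, and retest negatives with each carrier.

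1. If AD and ADD also fail, but testosterone disappears alongside cholesterol, poor induction is likely. Try testosterone with small repeated cholesterol feeds of about 0.1 mM.
2. If AD supports growth, the block is probably oxidation of the 17-hydroxyl group. Use AD, or express a known 17β-hydroxysteroid dehydrogenase, such as the Comamonas enzyme. Growth on ADD alone points to insufficient KstD activity.
3. If testosterone suppresses growth on cholesterol, or is consumed only at 0.2 mM, it is inhibitory. Feed it in small doses.

If testosterone still fails, I would use AD or ADD for the proteomics if either works, since you would still be comparing growth with and without the side chain. If it must be testosterone, grow cells on glycerol or pyruvate with and without it, and treat cholesterol the same way, reporting this as exposure. Include a steroid-free reference in any design.

As a fallback, plate a dense suspension on testosterone mineral agar for several weeks to select spontaneous mutants. M. smegmatis has a normally silent pathway for these steroids that regulatory mutations can unlock. Sequence any mutant and use it for both conditions.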